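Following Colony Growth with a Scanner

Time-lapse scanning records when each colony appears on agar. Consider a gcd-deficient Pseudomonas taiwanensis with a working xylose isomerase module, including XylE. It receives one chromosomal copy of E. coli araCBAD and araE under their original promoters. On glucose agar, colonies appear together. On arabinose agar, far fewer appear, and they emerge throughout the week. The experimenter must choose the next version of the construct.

Remove araE and its promoter before trying more transport or stronger expression. In this background, even a single natively controlled copy hampers arabinose growth, while araCBAD alone supports it well. Stragglers may look starved, but they can be mutants that have lost a harmful function. Restreak late colonies from independent cultures and sequence their cassettes, looking for repeated stops or frameshifts. Recreate the loss in the unevolved parent, and confirm in liquid culture that lag and rate match the isolates. Findings are mixed across laboratories, so check both designs side by side.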